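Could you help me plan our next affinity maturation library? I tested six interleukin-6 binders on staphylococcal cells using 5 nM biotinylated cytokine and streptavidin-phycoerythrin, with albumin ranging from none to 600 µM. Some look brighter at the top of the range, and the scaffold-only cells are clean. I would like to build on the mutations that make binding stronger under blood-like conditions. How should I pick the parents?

First find out whether the brightness has anything to do with your mutations. Albumin can elevate readings for target binders generally, and clean scaffold-only cells cannot rule that out.

Put an unrelated interleukin-6 binder with no affinity for albumin beside your clones throughout the titration. Scale every curve to its own starting value. If they climb alike, conclude only that binding survives. This behaviour is not widely documented, so your own comparison is the test. Choose parents for affinity using cytokine titrations with separately fitted plateaus, or independent kinetic measurements.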